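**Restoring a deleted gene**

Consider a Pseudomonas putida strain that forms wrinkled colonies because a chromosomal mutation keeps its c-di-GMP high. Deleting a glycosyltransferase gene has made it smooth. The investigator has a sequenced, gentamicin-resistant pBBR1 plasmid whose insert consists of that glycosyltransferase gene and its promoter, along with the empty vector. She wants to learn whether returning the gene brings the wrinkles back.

The usual approach is to electroporate the plasmid and examine a few transformants. Its weakness is that antibiotic selection confirms only the marker, so a damaged insert can go unnoticed. This matters for pBBR1 plasmids carrying the diguanylate cyclase gene rup4959, which one laboratory has reported to rearrange on electroporation. Those constructs are moved by triparental mating to avoid falsely smooth colonies.

Here the insert encodes a glycosyltransferase, and the high c-di-GMP comes from the chromosome. This is an ordinary complementation plasmid, so electroporation is suitable.

1. Grow the deletion mutant and its wrinkled parent overnight in LB at 30°C. Disperse any clumps by pipetting.
2. Harvest a few milliliters for each transformation. Wash the cells twice in 300 mM sucrose to remove salts, and resuspend them in about 100 µL of the same solution.
3. Add about 50 ng of DNA. Give the mutant the complementing plasmid and the empty vector in separate tubes, and give the parent the empty vector. Keep one sample without DNA.
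4. Transfer each sample to a 2 mm cuvette and pulse at 2.5 kV, 25 µF and 200 Ω.
5. Immediately add 1 mL LB and shake for one to two hours at 30°C.
6. Plate dilutions on LB with gentamicin. The sample without DNA should yield no colonies.
7. Restreak several transformants of each kind and confirm the construct by colony PCR.
8. Grow them side by side on one batch of selective agar for 48 hours at 30°C, then compare their surfaces under a stereomicroscope.

With the empty vector, the parent should wrinkle and the mutant should remain smooth. If the complemented mutant wrinkles, conclude that loss of the glycosyltransferase caused the change. If it stays smooth, examine expression of the insert and possible effects of the deletion on neighboring genes.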